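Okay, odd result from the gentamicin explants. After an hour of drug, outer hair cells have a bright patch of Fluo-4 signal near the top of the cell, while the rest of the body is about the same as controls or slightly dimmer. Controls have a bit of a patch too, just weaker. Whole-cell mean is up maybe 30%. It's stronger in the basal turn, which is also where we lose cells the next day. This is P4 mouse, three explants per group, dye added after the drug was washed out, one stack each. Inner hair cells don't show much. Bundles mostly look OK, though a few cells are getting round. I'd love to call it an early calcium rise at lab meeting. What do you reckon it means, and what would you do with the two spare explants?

My best bet is dye trapped in the organelle-rich region beneath the cuticular plate, where mitochondria and vesicles cluster. That would explain the patch in controls too. Gentamicin injury could increase it, and the basal outer hair cell pattern fits its toxicity. The patch might reflect real organelle calcium, but the lower half of the cell is a better guide to the cytosol, and your flat or dimmer signal there argues against a general rise. Damaged apical membranes letting in more dye are another possibility.

Because you loaded after treatment, and Fluo-4 isn't ratiometric, these stacks can't separate more calcium from more dye. The patch alone could also explain the 30%. At lab meeting, I'd say "gentamicin increases apical Fluo-4 signal in outer hair cells, most strongly in the basal turn, possibly reflecting trapped dye or organelle calcium."

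I'd use both spares for a time course, loading before treatment. Try 2 to 5 µM Fluo-4 AM for 15 minutes at room temperature, which reduces trapping but won't eliminate it, then wash for 20 minutes. Include a calcium-insensitive red cytosolic dye, such as calcein red-orange AM, to track leakage and volume changes. Record five minutes of baseline in the basal turn, give one gentamicin and the other vehicle, and take low-power stacks every two minutes for an hour.

Finish with 5 to 10 µM ionomycin in calcium-containing saline. If the patch still stands out as much once the signal plateaus, it holds extra dye. If the cell evens out, a local calcium difference is more likely. A rise from baseline in the lower half with gentamicin alone, before rounding and without a matching red increase, would support your interpretation, though one explant each is only a pilot.

Meanwhile, measure patch and body separately in your existing stacks, excluding rounded cells and treating each explant as one replicate. The patch's extent may vary with species and loading, so plot intensity from bundle to base in both groups first. Then measure the body from halfway down to just inside the basal pole, starting lower in both groups if puncta reach that far. If the patch proves to be trapped dye, try MitoTracker or LysoTracker in the next batch to locate it, and use hair cell GCaMP, if available, to avoid loading differences altogether.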